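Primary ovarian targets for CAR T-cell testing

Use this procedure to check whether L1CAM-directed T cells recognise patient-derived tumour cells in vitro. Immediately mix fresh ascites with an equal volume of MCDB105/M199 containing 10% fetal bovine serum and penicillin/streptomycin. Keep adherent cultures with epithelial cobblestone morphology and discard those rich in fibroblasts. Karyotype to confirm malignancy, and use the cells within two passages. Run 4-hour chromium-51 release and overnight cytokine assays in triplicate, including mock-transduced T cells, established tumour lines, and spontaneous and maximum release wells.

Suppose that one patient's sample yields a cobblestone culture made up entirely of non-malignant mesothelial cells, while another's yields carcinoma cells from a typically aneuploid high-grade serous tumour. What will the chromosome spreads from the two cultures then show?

Mesothelial cells are common in ascites and can form cobblestone sheets much like carcinoma cells, so both cultures could pass the morphological selection. Their chromosomes should differ, however. Non-malignant mesothelium retains the patient's constitutional karyotype even when reactive, whereas high-grade serous carcinoma typically carries extensive gains, losses and rearrangements.

One possible complication is that abnormalities arise in culture, making normal cells appear malignant or the tumour cells unrepresentative. To erase the distinction, a mesothelial cell would have to acquire several changes and its descendants would have to take over much of the culture. Two passages allow little time for that. Occasional tetraploid cells, isolated aberrations or random chromosome losses during spreading may appear, but these do not resemble a complex abnormal clone. The carcinoma may continue to missegregate chromosomes, and some subclones may grow preferentially, yet its major shared abnormalities will have come from the patient's tumour.

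Overgrowth by normal cells could conceal a tumour in a mixed culture, since only dividing cells give spreads. That would require a substantial normal population, however, and the second culture is specified as carcinoma.

The mesothelial culture should therefore show predominantly normal 46,XX spreads with no consistent complex abnormality. The carcinoma culture should show aneuploid spreads, with counts that may range from below diploid to near triploid or tetraploid, together with translocations, deletions and marker chromosomes. Shared abnormalities should recur across cells despite some variation between them. Examining about twenty banded metaphases per culture should readily distinguish the two, so the karyotyping step will work as intended, rejecting the mesothelial culture as a tumour target and supporting use of the carcinoma culture.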